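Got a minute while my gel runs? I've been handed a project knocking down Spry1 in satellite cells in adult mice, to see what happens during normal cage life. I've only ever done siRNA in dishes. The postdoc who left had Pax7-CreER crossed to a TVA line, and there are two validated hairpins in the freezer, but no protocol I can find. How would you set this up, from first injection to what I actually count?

I'd deliver the hairpins by tail vein in RCASBP(A) carrying mCherry, so check the freezer backbones and reclone if necessary. RCAS favors dividing cells, but repeated doses can label enough satellite cells without injury, which would spoil your question. Success varies between labs, so pilot it.

Confirm the TVA allele is Cre-dependent, then give tamoxifen at 75 mg/kg intraperitoneally for five days. Three days later, start three daily injections of concentrated virus, with scrambled hairpin in separate mice.

Pilot three mice plus a Cre-negative control, giving EdU during dosing to see whether labeling favors dividing cells. At 72 hours, check the fraction of Pax7 cells labeled, that fibers are unlabeled, and knockdown by qPCR on sorted cells. If that works, start with six mice per hairpin at three and eight weeks, giving EdU in drinking water for the final week. Fix immediately at harvest.

Count the Pax7, MyoD, EdU and Ki67 positive fractions among labeled single cells, aiming for 100 cells per muscle. Control cells should be nearly all Pax7-positive and MyoD-negative. Also count labeled Pax7 cells per 100 fibers, and labeled fibers per labeled single cell for fusion. Score blind. More MyoD and fusion suggest the labeled cells have left quiescence.

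If labeling is too sparse, try EnvA-pseudotyped lentivirus (20 to 30 µl, at least 10^8 units/ml) into the tibialis anterior under anesthesia, scoring away from the needle track, or cross your Pax7-CreER to floxed Spry1. Little change is plausible in young mice, since Spry1 loss shows most after injury or with age.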